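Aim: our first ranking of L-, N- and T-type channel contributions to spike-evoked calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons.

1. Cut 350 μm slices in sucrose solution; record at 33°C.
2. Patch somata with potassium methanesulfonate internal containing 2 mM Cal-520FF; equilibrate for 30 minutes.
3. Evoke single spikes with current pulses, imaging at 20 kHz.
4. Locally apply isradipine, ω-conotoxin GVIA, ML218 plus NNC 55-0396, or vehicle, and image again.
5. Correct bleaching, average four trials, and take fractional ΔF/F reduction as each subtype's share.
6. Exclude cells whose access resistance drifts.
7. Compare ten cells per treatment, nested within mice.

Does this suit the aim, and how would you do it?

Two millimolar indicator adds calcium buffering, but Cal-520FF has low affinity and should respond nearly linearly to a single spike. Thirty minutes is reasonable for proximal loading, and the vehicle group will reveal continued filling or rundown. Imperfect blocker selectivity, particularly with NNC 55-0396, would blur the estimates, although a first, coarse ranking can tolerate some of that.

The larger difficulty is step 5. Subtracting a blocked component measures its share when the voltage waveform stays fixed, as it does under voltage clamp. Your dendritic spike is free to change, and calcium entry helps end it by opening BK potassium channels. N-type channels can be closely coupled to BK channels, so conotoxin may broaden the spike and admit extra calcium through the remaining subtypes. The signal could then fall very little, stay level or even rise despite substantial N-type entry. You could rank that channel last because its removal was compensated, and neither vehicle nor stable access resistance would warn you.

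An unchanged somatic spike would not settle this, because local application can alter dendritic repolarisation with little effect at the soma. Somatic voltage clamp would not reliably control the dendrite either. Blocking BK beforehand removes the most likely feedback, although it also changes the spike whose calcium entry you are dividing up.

Would the waveform then stay fixed for every drug? Nothing guarantees it. Calcium channels themselves carry depolarising current, and the T-type blockers might also act on other channels that support backpropagation. If the local spike became smaller, fewer channels of every subtype would open, and the whole loss would be credited to T-type entry. BK block would not prevent that. One subtype could thus be overstated while another is understated, and calcium imaging alone cannot tell you which. Such effects vary between laboratories and preparations, so you need to check them at your own imaging site.

I would keep the preparation and make two changes. First, image the dendritic spike with a voltage-sensitive dye at 20 kHz, before and after each treatment, using the same location and drug delivery in about eight to ten separate cells. Compare both height and width. Second, where calcium rises or the spike widens early, repeat both measurements with 1 μM iberiotoxin present from baseline, recognising that this describes a broadened spike. Treat reductions as approximate shares only where block is selective and the local spike holds steady. Report the others as unranked drug-sensitive fractions, alongside the change in waveform.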